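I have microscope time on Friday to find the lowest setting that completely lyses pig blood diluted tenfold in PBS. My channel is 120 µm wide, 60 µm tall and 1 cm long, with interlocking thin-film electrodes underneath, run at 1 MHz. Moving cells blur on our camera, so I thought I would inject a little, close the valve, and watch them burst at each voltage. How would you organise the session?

Leave the valve open and keep pumping, because streaks are all you need to see. Once flow stops, negative dielectrophoresis steers cells onto the weak-field middles of the electrodes. They can survive there at settings that lyse cells travelling across the edges.

Start at 40 µL/hr, which gives about 1.5 mm/s and a 6.5-second passage. Let the flow stabilise for at least 10 seconds and check for streaks at both ends. Turn on your top voltage and wait roughly 20 seconds. You want streaks to vanish at the outlet while continuing at the inlet, without cells collecting in between. Turn the power off and make sure they come back. After cooling, try 1 V less, continuing until some get through. Repeat at other pump rates and list the lowest successful voltage beside each speed and your channel dimensions.

Watch the outlet temperature and abandon any run nearing 50 °C. Your channel is fairly tall, so cells near the roof may escape. That height limit is poorly established, so count cells in the collected liquid too.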